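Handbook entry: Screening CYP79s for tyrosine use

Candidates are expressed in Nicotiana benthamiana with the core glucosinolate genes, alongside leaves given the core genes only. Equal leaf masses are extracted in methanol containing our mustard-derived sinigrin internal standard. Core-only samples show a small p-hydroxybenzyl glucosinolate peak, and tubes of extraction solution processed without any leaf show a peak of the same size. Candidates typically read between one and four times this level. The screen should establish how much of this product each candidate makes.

Use ordinary blank subtraction for this product. Subtraction becomes unsafe when living leaves make the background, because an active CYP79 can suppress that production and leave less to subtract than the control implies. Here the whole peak appears in tubes that never held tissue. It enters during sample preparation, after harvest, where no expressed enzyme can influence it.

1. Prepare the entire run with one batch of extraction solution, using the same volume in each tube. Every sample then receives an equal amount of the contaminant.

2. Keep downstream genes and strain doses matched, so that differences between leaves reflect the candidate.

3. Include replicate leaf-free tubes and core-only leaves in each run. Their agreement confirms that the plant still adds nothing measurable to this peak.

4. Calculate net product as (sample amount − mean blank amount) ÷ leaf fresh weight. Subtract before dividing, because the contaminant arrives per tube.

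5. Carry the uncertainty of both means into the result. For independent means, the standard error of the difference is the square root of the sum of their squared standard errors.

6. Score a significant excess above the blank as support for tyrosine use. Record a candidate that matches the blank as "not detected under these conditions" and give the detection limit. The reagents account for its peak, so there is no reason to credit any of it to the enzyme.

7. Name the core pathway in the report, and try both the aliphatic and aromatic sets before excluding tyrosine. Product yield depends on the downstream enzymes however well the blank behaves.

This procedure covers the p-hydroxybenzyl peak only. A peak found in core-only leaves but missing from leaf-free tubes, as is usual for benzyl glucosinolate, comes from the plant. Report that one unsubtracted, beside the core-only control and an active CYP79 of different specificity.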